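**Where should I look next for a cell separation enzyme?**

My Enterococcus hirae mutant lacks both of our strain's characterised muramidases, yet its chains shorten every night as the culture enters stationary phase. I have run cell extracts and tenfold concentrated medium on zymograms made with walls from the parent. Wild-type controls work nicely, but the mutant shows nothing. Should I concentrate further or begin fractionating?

A zymogram registers the disappearance of wall, so an enzyme can cut bonds without leaving a visible mark. Heavily cross-linked parental walls probably hold together under a minor hydrolase, which is why I would change the substrate first.

Get a less cross-linked derivative of your own strain. Class A penicillin-binding protein mutants are sensible candidates, but check that their muropeptides shift from oligomers towards monomers. Staying in your background is preferable because some hydrolases barely attack other strains' walls.

Collect these cells around OD600 0.3, even though your phenotype appears overnight. Wash and autoclave them, then make two gels at 0.2% weight/volume, one with unstripped cells and one with acid-stripped, rewashed cells. Stripping can either improve digestion or eliminate it. Load extracts and 20 µL of supernatant, and allow 72 hours of renaturation at 37°C.

This rests on a single E. faecalis enzyme, so judge the benefit against parental cells processed the same way. Identify any band by mass spectrometry and verify it genetically. Another blank would still leave room for an enzyme that cannot refold.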